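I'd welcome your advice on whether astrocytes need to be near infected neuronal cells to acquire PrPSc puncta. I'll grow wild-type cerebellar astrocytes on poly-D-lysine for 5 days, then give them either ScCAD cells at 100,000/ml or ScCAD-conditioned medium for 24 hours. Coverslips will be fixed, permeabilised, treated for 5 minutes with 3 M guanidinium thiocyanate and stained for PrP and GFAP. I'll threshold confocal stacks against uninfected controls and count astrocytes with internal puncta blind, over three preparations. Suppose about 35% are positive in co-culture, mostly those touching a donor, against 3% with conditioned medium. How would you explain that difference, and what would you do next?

Let's begin with what the stain relies on. In a culture of one infected cell type, bright guanidinium-revealed puncta can safely be assigned to those cells. Here we have PrPSc-rich donors and their processes lying on very flat astrocytes. Astrocyte margins can be thinner than the confocal axial resolution of roughly 0.7 µm, and GFAP outlines filaments rather than the membrane. Donor puncta could therefore look internal precisely where cells touch, and uninfected controls would not expose that error. It could inflate the 35% appreciably. To erase the difference, however, about nine in ten positives would have to be misassigned, which is unlikely if the stacks show puncta deep in the cell body, but possible if they lie mainly under donors.

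Next we compare exposure. PrPSc is largely cell-associated, so conditioned medium probably supplies much less than living donors, which also release material continuously. The 3% therefore does not show that astrocytes cannot take up released PrPSc. Still, astrocytes on the same coverslip share their medium, and the positives are mostly those touching donors. Provided touching cells are not simply the majority, a difference in bulk dose cannot explain that pattern.

Our likeliest explanation is that close proximity makes acquisition much more efficient, through direct transfer, short-range release or engulfment of donor fragments. We have not shown that contact is essential, that nanotubes are involved, or that astrocytes replicate PrPSc within 24 hours.

Next we would label donor cytoplasm and membrane, add an astrocyte membrane marker, and count only enclosed puncta clear of donor processes, scoring engulfed fragments separately. Donors allowed to settle briefly before fixation would estimate the overlap error. We would then compare contact with equal numbers of donors across a permeable insert, and with concentrated medium of measured PrPSc content. Persistence of the contact advantage after those checks would support efficient contact-dependent transfer.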